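If an outcome needs only a fraction of a system's capacity, much of that capacity can disappear unnoticed. Microbiologists, for instance, check Campylobacter flagella by watching the cells clump and settle. In plain broth, a partly defective mutant can keep up with its parent. Add a trace of detergent, which may loosen adhesion, and it falls behind. The easy version tells you only that some function remains.

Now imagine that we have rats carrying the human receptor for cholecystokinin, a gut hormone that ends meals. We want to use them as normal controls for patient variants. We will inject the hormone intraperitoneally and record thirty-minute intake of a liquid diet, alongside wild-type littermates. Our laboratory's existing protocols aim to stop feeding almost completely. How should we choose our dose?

Notice that a rat cannot eat less than nothing. Near such a boundary, strong and weak signals give the same result. Abolished feeding would be our settled tube, and we might approve a blunted receptor, making the variants look milder by comparison. Our way to make the task harder is to supply less hormone.

We don't know that these rats have a defect. But mice with another humanized appetite receptor, MC4R, seem normal given 200 pmol of its natural agonist into the brain, and reveal their insensitivity at about 40 pmol.

Those amounts won't transfer, so titrate cholecystokinin in the wild types. Take the lowest dose that reliably shrinks a meal, add a fivefold higher dose and vehicle, and test whether the gap between genotypes widens at the low dose.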